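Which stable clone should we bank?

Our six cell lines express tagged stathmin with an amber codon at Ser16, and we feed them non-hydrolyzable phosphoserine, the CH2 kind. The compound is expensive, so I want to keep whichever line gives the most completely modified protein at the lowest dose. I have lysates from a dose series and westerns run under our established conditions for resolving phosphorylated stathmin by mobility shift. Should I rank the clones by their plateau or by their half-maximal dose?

Your gel conditions were established for real phosphate, while your protein carries the CH2 analog, and that could distort either ranking. On Phos-tag gels, this analog can slow a protein much more than phosphoserine does, although its higher second pKa suggests the opposite. A run that resolves ordinary phosphorylation may leave the product as a faint haze high in the lane, making a good clone look poor.

Repeat the gels with less running time, starting around 100–120 minutes at 25 mA on 8% Phos-tag and adjusting for stathmin's small size. Include bacterially made serine, phosphoserine and analog standards, since too little is known to predict your spacing. Aim for a crisp analog band and let the other two travel together.

Transfer everything below the stacking gel. Identify the high band by its match to the standard and its absence from unfed cells, with a wild-type lane to reveal native phosphoforms. Plot upper / (upper + lower) against dose, expecting some lower band throughout. Bank the clone with the largest fraction at a dose you can afford.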